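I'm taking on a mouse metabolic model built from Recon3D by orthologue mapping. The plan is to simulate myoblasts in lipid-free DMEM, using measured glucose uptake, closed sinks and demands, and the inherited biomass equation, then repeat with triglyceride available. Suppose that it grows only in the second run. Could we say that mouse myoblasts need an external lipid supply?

We'd be inferring a nutritional need from a network's inability to make something. But a model can also fail because it asks for a symbolic compound that was never wired to its biosynthetic pathways. Any supplement written in the same symbols will then rescue it, in a convincing imitation of auxotrophy.

Human Recon3D 3.01 behaves this way. It has no route from real acyl-CoAs to the Rtotal, Rtotal2 and Rtotal3 groups in its phospholipids, and its default growth relies on a triglyceride sink working as a source. Swapping gene identifiers wouldn't cure that, so we might report an inherited omission as mouse physiology. Still, this is only a suspicion, as the mouse curators may have changed the lipid reactions.

To settle it, I'll put temporary demands on the real acyl-CoAs, the three generic forms and lysophosphatidic acid under the lipid-free bounds. If the gap is present, real chains should be producible while the generic forms and lysophosphatidic acid stay blocked.

In that case I'll apply the human repair in the cytosol: stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with Rtotal-CoA freely converting to and from Rtotal2-CoA and Rtotal3-CoA. Mice can't make linoleate either, so I'll need a producible isomer. After checking that the patch creates no ATP or carbon from nothing, I'll repeat both runs.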